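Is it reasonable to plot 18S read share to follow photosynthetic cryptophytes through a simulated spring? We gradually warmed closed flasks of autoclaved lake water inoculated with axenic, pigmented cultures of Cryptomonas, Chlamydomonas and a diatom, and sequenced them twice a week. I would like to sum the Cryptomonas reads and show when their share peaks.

Your flasks started sterile, and the only cryptophyte you added is a pigmented strain. In natural water, cells without chloroplasts can apparently be assigned to photosynthetic genera even after CRY1 and Goniomonas are removed, and the curve then has to come from cells scored for plastids. Your community has no source of such unknown lineages. Go ahead and divide Cryptomonas reads by total reads for each flask and date. Label the result as relative read abundance, since gene copy number and growth of the other two algae affect the share.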